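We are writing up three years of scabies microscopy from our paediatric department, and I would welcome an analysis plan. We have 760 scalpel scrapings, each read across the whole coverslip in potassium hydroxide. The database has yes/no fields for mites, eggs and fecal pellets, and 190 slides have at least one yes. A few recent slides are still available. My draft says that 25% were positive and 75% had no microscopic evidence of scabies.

Dividing 190 by 760 is the standard approach, but it may miss slides containing only mites cut by the scalpel or shells broken at hatching. Readers can dismiss these even during a complete scan, losing perhaps up to a third of positives. The loss is smaller where such slides also carry pellets.

1. Ask your readers how they handled pieces. If they reliably entered them as mites or eggs, your 25% stands.

2. Otherwise, use reference images to teach five separately recorded categories. "Mite" requires mouthparts and most of the body in one field. "Egg" requires an unbroken shell. "Mite fragment" covers pieces with mouthparts, isolated legs and body pieces, which may show merely a long bristle or some spines. "Eggshell fragment" covers joined halves forming a V, single boat-shaped halves, slivers and irregular scraps. "Pellets" requires a pile, agreed by two experienced readers if nothing else is present.

3. Reread whichever retained slides are still readable at 100×, and score new ones likewise. Photograph slivers and scraps and get a second opinion before disposal, since artefacts can imitate them.

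4. For that set, divide slides with any accepted feature by slides examined. Repeat using only the original three categories. The gap is what fragments contribute in your department. Recalculate once more without the positives that depend entirely on slivers or scraps.

5. For the historical records, write "25% had mites, eggs or fecal pellets recorded," and call this a lower bound on microscopically confirmable scabies. Replace your other claim with "75% had none of these three recorded, and fragments were not recorded separately."

Please do not scale up the 190 by a fixed multiplier. Evidence on the size of the loss is thin and may not transfer to your patients. Also state that a child can have scabies even when all five categories are negative.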